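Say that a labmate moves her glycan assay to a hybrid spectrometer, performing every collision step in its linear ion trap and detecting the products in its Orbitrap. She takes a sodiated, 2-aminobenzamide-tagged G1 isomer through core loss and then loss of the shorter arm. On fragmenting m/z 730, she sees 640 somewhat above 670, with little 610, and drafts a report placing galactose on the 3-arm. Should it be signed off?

Have her swap the two cleavages so that the core goes last. With the shorter arm removed last in a linear trap, 6-G1 itself gives roughly 4:6:1 at m/z 670, 640 and 610, so a modest lead for 640 cannot establish 1→3.

If her pattern fits that ratio and moves to around 5:3.5:1 after the swap, she should change the report to the 6-arm. Anything fitting neither isomer stays unassigned. Sign off on the 3-arm only when 640 beats both other peaks at least fivefold in each order.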